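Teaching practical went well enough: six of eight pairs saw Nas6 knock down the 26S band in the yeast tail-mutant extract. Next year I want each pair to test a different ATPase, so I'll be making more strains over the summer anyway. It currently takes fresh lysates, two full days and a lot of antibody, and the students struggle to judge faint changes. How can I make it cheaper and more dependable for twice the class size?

Put a GFP tag on the proteasome and scan the native gels directly, which removes the transfer, antibodies and second day. Since you're making strains anyway, tag Rpn1 or Rpn11 at its own locus in one parent and build every mutant from that. Students can then quantify 26S as a fraction of total lane signal in Fiji and watch free regulatory particle appear. First confirm that your current mutant still responds when tagged, and that your imager detects it.

For Rpt2, Rpt3 and Rpt5, delete all three residues of the terminal HbYX motif, which still leaves enough 26S to assay. Removing only the last residue works for Rpt3 and Rpt5 but leaves Rpt2 unresponsive to Nas6. Even the full Rpt2 motif deletion gives a fainter change, so it may need more Nas6.

Replace fresh lysates with one summer batch per strain. Grind cells in liquid nitrogen, extract with 10% glycerol, 5 mM MgCl2 and 2 mM ATP, and store single-use aliquots at minus 80°C. Aliquot the Nas6 too, and rehearse with thawed material to choose a dose that gives an obvious change.

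Give each pair six lanes: wild type, your proven mutant and their own mutant, each with and without Nas6. A 20 to 30 minute incubation at 30°C and a three-hour cold run fit into one day. Some tails may show no response, and Rpt4 or Rpt6 mutants may have little 26S to begin with, so screen them beforehand and tell students that a negative result counts.

If you lack a suitable imager, use a Suc-LLVY-AMC overlay on a UV box, adding 0.02% SDS to reveal free core and reduce gating differences.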